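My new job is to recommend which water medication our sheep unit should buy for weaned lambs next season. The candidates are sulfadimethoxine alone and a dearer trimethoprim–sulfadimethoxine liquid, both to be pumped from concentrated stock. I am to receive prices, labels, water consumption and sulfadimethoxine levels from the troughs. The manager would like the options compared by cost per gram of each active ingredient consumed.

Costing from the label could credit the combination with trimethoprim the lambs never drink. Most can be lost before the trough, even when sulfadimethoxine looks right. I need trough assays of both drugs across each day, multiplied by consumption, before dividing price by grams.

Fixing delivery would probably buy little, since weaned lambs get hardly any oral trimethoprim into their blood. Sulfadimethoxine alone through a 10% pump usually arrives with little loss, despite occasional large dips. I will propose that option to our vet, with trough checks included in the budget.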